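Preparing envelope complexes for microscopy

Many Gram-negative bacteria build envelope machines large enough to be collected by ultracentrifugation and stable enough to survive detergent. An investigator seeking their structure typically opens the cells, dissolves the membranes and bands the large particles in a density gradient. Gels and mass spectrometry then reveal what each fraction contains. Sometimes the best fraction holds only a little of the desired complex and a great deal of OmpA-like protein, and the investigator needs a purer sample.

The customary protocol applies lysozyme to intact cells, where the wall is poorly accessible. Surviving peptidoglycan fragments apparently link OmpA-like proteins into particles that copurify with the target. It is better to lyse with detergent, clarify, and collect the high-speed pellet first. Resuspend this in detergent buffer with 0.5 mg/mL lysozyme and 5 mM EDTA for 15 minutes at 37 °C. Then pellet again, leaving the liberated proteins in the supernatant, and proceed to the gradient. Because the supporting evidence is limited, test both orders on one divided sample.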